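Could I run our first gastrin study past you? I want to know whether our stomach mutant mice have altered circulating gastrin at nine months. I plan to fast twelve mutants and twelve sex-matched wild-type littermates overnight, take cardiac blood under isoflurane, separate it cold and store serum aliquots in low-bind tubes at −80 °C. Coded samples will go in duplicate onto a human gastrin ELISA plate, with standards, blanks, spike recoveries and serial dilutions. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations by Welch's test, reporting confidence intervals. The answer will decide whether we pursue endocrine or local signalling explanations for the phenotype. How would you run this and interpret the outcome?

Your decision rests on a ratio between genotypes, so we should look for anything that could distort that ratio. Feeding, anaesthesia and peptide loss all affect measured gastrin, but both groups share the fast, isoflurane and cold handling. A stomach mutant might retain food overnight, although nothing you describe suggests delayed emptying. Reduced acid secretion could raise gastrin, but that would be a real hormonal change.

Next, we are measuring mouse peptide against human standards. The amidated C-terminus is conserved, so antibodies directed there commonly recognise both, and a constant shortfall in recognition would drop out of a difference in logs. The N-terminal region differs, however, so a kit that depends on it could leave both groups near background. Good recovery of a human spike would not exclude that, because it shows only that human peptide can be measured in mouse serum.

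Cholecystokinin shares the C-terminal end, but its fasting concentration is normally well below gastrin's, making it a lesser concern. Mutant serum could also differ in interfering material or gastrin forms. Could every technical check pass while a real rise stays hidden? It could, because background adds to both groups and pulls their ratio towards one. That background may dilute linearly, and spike recovery subtracts it out. Before a null redirects the project, we need evidence that the kit detects raised native mouse gastrin.

I would first test sera from about four known hypergastrinaemic mice, such as acid-deficient mutants, and four matched normal controls, handled identically. If they fail to separate by roughly the expected amount, we change to a radioimmunoassay proven to detect mouse elevations. If they separate properly, we run your comparison. A shift then supports endocrine follow-up, and a narrow interval around no change makes local signalling the reasonable priority.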